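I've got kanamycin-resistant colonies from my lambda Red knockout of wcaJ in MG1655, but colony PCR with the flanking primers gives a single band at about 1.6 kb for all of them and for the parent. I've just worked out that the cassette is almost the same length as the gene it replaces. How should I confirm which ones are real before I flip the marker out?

Run junction PCRs, pairing a flanking primer with one inside the kanamycin cassette. Your present result is what both a correct knockout and the parent would give, so there is no sign that anything has failed.

1. Restreak four to six colonies on kanamycin to remove background parental cells. Growth at 37 to 42°C also helps cure pKD46, if you used it.
2. Test both junctions, with the flanking primers lying outside your homology arms. For pKD4 or pKD13, the standard Datsenko and Wanner k1 and k2 primers work, provided you check their orientation. Correct clones give both predicted bands, and the parent gives neither.
3. Run a PCR with primers inside the deleted part of wcaJ. Only the parent should amplify, which excludes mixed colonies and a retained gene copy.
4. Sequence the 1.6 kb product from two good clones from both ends to check the junctions and FRT sites.

If you would rather not wait for primers, digest your existing product with an enzyme that cuts the two predicted sequences differently, running the parent alongside, or simply send it for sequencing.

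Freeze the confirmed clones and check that they are ampicillin sensitive before introducing pCP20 at 30°C, since persisting pKD46 or template plasmid would confuse that selection. After flipping, your flanking product should shrink to roughly 300 bp, depending on your deletion endpoints.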